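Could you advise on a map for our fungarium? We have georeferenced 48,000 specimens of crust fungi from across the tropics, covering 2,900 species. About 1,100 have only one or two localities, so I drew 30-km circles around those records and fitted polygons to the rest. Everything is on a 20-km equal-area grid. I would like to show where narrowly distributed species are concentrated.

The usual first move is to sum 1/A, the inverse of range area, in each cell. But your circles probably understate many ranges, so collecting sites would become hotspots. Sum 1/(A + 60,000 km²) instead. The constant is about twenty circles' worth because it must reach the ranges these fungi might really have. Compare constants of 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km², keeping the smallest at which isolated specks fade while small, well-documented centers remain. That check matters, since the starting value was chosen by eye.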